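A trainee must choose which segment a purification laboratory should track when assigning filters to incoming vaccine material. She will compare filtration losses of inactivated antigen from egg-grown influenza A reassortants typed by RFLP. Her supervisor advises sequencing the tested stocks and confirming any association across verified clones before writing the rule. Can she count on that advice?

1. Is the precaution dependable?

Yes. Sequencing reveals the amino acid changes that nearly all these stocks carry, and the occasional mixed segment missed by RFLP, down to its detection limit.

2. What should she do?

She should sequence all eight segments of the tested passages beside the actual parents and inspect the raw traces. She should then measure losses across verified clones, including independently derived ones checked for shared mutations.

3. When should she write the rule?

She should adopt it if losses follow one segment across those clones. Otherwise she should choose filters by testing each lot.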